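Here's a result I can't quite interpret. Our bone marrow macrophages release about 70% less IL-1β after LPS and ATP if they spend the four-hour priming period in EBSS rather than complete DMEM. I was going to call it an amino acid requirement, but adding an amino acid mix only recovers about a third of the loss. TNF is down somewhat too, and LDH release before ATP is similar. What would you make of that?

My best bet is weaker priming because EBSS lacks serum, assuming your complete DMEM contains FBS. Serum supplies LPS-binding protein and soluble CD14, which matter especially at low LPS doses. The fall in TNF fits, since TNF doesn't need the inflammasome. For now, I'd say amino acids contribute but don't explain the whole effect.

Next, check your mix. Standard MEM amino acid supplements omit glutamine, so add 2 to 4 mM, match the rest to DMEM and readjust the pH. Incomplete replacement could leave translation suppressed and autophagy active, both of which lower pro-IL-1β. Glucose is the third candidate, since EBSS has about 5.5 mM against 25 mM in high-glucose DMEM, and glycolysis supports IL-1β induction. Also confirm that your EBSS contains calcium and magnesium.

I'd prime in EBSS alone, with full amino acids, with 10% dialysed FBS, with both, and with both plus matched glucose. Run complete and serum-free DMEM alongside, keeping M-CSF constant. If serum-free DMEM reproduces much of the loss and dialysed serum closes the gap in EBSS, you have your explanation. Move every well into the same fresh medium for ATP, because divalent cations affect P2X7 activation.

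Just before ATP, save supernatants for TNF and lyse parallel wells for Il1b mRNA and a pro-IL-1β and NLRP3 blot. Low mRNA points to weaker signalling or transcription, while normal mRNA with little protein suggests reduced translation or degradation. If both are normal, look at caspase-1 cleavage or ASC specks after ATP. Count attached cells too, since similar LDH won't exclude losses during washing.

If EBSS still won't rescue, switch to amino acid-free DMEM with dialysed FBS and add the amino acids back. That is also the cleanest comparison for claiming a requirement in a paper.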